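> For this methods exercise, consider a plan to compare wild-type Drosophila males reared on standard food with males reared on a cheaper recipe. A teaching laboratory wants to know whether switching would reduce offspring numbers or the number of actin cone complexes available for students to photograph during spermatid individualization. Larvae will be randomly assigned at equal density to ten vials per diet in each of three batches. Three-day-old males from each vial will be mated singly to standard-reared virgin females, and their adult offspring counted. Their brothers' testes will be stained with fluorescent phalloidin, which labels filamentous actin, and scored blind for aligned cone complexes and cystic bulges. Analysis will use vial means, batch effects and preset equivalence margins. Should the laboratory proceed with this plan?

I need this experiment to answer a practical question, namely whether cheaper food leaves the class with enough offspring and enough cones to photograph. Could any step hide a real loss or manufacture one?

Phalloidin binds filamentous actin wherever it occurs, so it will light up the muscular testis sheath as well as the cones. That would trouble me if the readout were total fluorescence. Here someone counts aligned cone complexes, which have a distinctive shape, and does so blind. Students will face the same background, so the stain measures what the laboratory cares about. Dissection can disrupt cysts, but both groups undergo it, and any extra fragility caused by diet would also matter in class.

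Food is a habitat as well as a nutrient source. A cheaper recipe might be wetter, support different microbes or change larval survival and hence crowding. Starting density is equal and assignment is random, however, so those differences would be real consequences of switching. It might also slow development, but using three-day-old males matches adult age regardless of when they emerge.

Mating empties sperm stores and could alter the reproductive tract, yet the stained flies are brothers of the tested males, so the fertility assay cannot disturb those specimens. The females contribute heavily to offspring counts, but they are all standard-reared virgins, which removes maternal rearing diet and earlier mates as explanations. Their egg supply could cap the counts and conceal a modest fall in sperm production. That would matter for a claim about sperm numbers, whereas this comparison concerns the offspring that males actually sire, and cones are counted separately.

Finally, flies sharing a vial are not independent, and the analysis respects that by using vial means. Thirty vials per diet across three batches is reasonable replication, and preset equivalence margins prevent a noisy result from being mistaken for evidence of no difference.

None of my objections survives the design, and I am confident that it is a fair test. The laboratory should proceed as written.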